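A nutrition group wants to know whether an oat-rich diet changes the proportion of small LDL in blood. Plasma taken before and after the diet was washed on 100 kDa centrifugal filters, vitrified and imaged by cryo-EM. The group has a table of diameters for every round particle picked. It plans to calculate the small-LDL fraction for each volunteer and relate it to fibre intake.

That fraction depends on which particles could be seen. A micrograph superimposes everything in the ice, so the number of protein molecules overlapping a particle is

N ≈ concentration × πr² × ice thickness.

Undiluted plasma holds about 3.6 × 10⁻⁴ albumins per nm³. With an LDL radius of 11 nm and 100 nm of ice, N is about fourteen. Washing lowers this, but the filter retains immunoglobulins, fibrinogen and some albumin. The remaining grain obscures LDL, while larger VLDL stays discernible. The table therefore probably undercounts LDL and skews upward, and it cannot support the diet analysis.

Report the discernible VLDL and occasional small vesicles, and label 18–25 nm picks as putative. Obtain LDL sizes by NMR, or pilot density ultracentrifugation and image the isolated LDL, before relating anything to fibre intake. A 35 nm size exclusion column would clear the background but also deplete LDL.

The evidence for masking is qualitative, so no correction factor is available. Check it by imaging equal amounts of purified LDL in buffer and spiked into the washed plasma.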